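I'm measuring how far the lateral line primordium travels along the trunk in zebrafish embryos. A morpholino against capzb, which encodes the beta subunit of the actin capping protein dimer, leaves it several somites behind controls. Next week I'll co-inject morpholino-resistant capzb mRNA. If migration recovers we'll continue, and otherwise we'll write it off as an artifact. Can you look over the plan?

That rule could discard a real phenotype. The beta subunit needs alpha to stay stable and cap actin, and embryos may lack spare alpha even though your morpholino does not target it.

Add a group receiving both mRNAs. Compare it with control-morpholino siblings and with morphants given irrelevant mRNA, beta alone or alpha alone, keeping total RNA equal. Score all at the same stage. Restored travel with only the pair argues for specificity. Evidence for this comes from a different complex in mice, so let these groups decide whether fish need both.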